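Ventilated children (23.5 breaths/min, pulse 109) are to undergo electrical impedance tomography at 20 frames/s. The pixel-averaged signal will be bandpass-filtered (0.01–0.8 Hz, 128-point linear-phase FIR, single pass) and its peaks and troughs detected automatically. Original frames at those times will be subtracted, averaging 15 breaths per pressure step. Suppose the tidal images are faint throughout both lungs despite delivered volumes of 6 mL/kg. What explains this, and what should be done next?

Let's follow the signal from the skin. Poor electrode contact or spreading gel would tend to give local distortion, and collapse usually redistributes ventilation. A delivered 6 mL/kg should show clearly somewhere. Pixel averaging preserves breath timing, and 20 frames/s gives us about 51 frames per breath.

Could the filter remove the breathing? At 0.39 Hz it sits inside the passband, while the 1.8 Hz pulse is rejected. Besides, we subtract original frames, so filter gain cannot shrink the images.

But the filter also delays the signal. A 128-point linear-phase FIR run once shifts it by 63.5 frames, or 3.18 seconds. A breath lasts 2.55 seconds, so we are 1.24 breaths late. The whole breath hardly matters, but the remaining quarter puts our supposed peak partway through expiration and our supposed trough partway through inspiration, at similar volumes. For a sinusoid, subtraction leaves only about 4% of the true swing. Real breaths are asymmetric, so the remainder will differ, but the loss should still be large. Averaging 15 breaths preserves the error because the ventilator repeats the same timing.

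The likeliest explanation is therefore uncorrected filter delay selecting the wrong frames. We should move the detected times back by 63 or 64 frames, or filter forwards and backwards, then check the markers against the raw waveform and recompute. The existing recordings should yield much stronger tidal images, and ventilator settings should not be changed on the basis of the faint ones.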